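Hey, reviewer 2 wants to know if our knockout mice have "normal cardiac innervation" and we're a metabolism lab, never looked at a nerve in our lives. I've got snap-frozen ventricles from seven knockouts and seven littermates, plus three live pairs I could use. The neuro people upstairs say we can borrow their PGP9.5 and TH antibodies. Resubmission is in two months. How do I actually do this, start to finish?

I'd run TH westerns on the seven frozen pairs and stain sections from the three live pairs with both antibodies, giving you both numbers and anatomy in about a month.

- For the westerns, powder comparable ventricular regions, lyse in RIPA with protease inhibitors, and load 20 to 30 µg on a 4 to 20% gel. Probe TH (about 60 kDa), starting at 1:1000, and normalize to total protein. Include brain as a positive control. Keep PGP9.5 (UCHL1) for sections: cardiomyocytes appear to make most of it even in healthy mouse ventricle, so its band doesn't measure innervation.
- For histology, perfuse with PBS and then 4% paraformaldehyde, postfix for four hours at 4°C, sink in 30% sucrose and freeze in OCT. Cut 20 µm transverse sections at base, middle and apex. Practice on a spare wild type first.
- Block for an hour in 5% donkey serum with 0.3% Triton. Apply primaries overnight at 4°C, at your neighbors' dilutions or about 1:500, then secondaries at 1:500 for two hours. Use red and far-red dyes for nerves because heart autofluoresces in green, and include a no-primary control. Costain myocytes for cardiac troponin T, which is bright enough for green. Good staining shows fine beaded fibers between myocytes and around arteries.
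- Check the antibody hosts. Two rabbit antibodies need adjacent sections, and mouse antibodies need mouse-on-mouse blocking.
- Image about six LV fields per level at 20x with fixed settings, sampling outer and inner wall equally because the outer is more densely innervated. Working blind, measure fiber area as a percentage of tissue area in Fiji with one threshold per marker, excluding large vessels. Set the PGP9.5 threshold above myocyte staining in both genotypes, and check that the masks select only fibers outside myocytes. Average to one value per mouse.

TH marks sympathetic fibers, while PGP9.5 marks all nerve types. TH per fiber can change, so read its blot alongside the staining. Report heart weights too, since hypertrophy dilutes nerve density.

Save some frozen powder for norepinephrine by HPLC or ELISA, your fallback if staining fails or the results disagree. A histology core is worthwhile if nobody has used a cryostat.

If the groups match, show individual animals and confidence intervals, and write "we detected no difference in ventricular TH content or nerve fiber density."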